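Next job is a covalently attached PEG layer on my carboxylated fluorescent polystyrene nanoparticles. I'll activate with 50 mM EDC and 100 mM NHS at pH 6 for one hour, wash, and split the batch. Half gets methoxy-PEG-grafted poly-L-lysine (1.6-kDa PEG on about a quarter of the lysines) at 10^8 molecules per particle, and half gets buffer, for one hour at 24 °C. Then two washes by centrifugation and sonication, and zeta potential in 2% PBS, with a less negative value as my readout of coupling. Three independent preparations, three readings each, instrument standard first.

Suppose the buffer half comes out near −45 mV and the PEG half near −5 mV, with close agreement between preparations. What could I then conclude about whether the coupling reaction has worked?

Let's draw what meets in the tube. The particle is strongly negative, and the polymer has about three quarters of its lysines free, mostly protonated. Zeta potential tells us about charge at the slipping plane, so we need to ask whether that can change without any amide bond forming.

Plain PEG adsorbs fairly weakly, and we might expect washing to remove it. Here, though, PEG rides on a polycation. PEG-grafted polylysine spontaneously coats negative surfaces through many electrostatic contacts, cancelling their charge while the PEG pushes the slipping plane outward. At 10^8 molecules per particle we have far more than a monolayer needs. Two washes with sonication won't release all those contacts at once, and dilute PBS favours the attraction. Adsorption alone could readily give the entire 40 mV shift.

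Does the buffer half help? Its NHS esters hydrolyse back towards carboxylates, and it never sees polymer, so it only shows the effect of adding polymer. With completely dead EDC, we would still expect about −45 mV and −5 mV, just as reproducibly. Some amide bonds probably do form, but this comparison can't see them.

So we can conclude that the particles are coated, while covalent coupling remains untested. We should add particles taken through the same steps with polymer but without EDC/NHS, then challenge both coated samples with roughly 1–2 M NaCl, adding high pH or a competing polyanion if needed. We wash under those conditions so that released polymer can't rebind, return to 2% PBS, and measure zeta potential or, better, retained polymer carrying a spectrally distinct label. If the unactivated particles lose their coating, turning negative again or aggregating, while the activated ones keep it, we have good evidence of covalent attachment. If both keep it, the stripping was too mild to decide.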